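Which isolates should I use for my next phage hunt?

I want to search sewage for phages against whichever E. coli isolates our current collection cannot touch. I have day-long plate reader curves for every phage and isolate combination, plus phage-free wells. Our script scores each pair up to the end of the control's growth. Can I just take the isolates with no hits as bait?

Rebuild that list first, because some gaps may already be covered. Your script cannot see a phage that starts clearing wells after the control stops growing.

Divide each infected well's area from infection to 24 hours by that of its phage-free partner. Treat ratios under 0.8 as hits, after checking that replicate controls never stray that low. Keep speed in its own column, as the first time the cumulative ratio goes under 0.8. Use isolates that still lack hits as bait.

Delayed clearing is documented in few phages, so plot any changed calls to see whether you have it.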